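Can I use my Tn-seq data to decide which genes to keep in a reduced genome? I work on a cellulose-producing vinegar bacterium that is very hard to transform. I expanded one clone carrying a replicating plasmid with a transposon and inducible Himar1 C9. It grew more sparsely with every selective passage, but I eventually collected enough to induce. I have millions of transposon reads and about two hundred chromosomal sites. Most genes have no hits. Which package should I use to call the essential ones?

A gene without insertions is informative only if the library had enough independent insertions to hit it. Two hundred sites leave most genes empty by chance, and no package can repair that.

Your dwindling culture suggests where to start. Transposase made before induction can wreck the donor plasmid or interrupt essential genes, and those losses multiply with each generation. That explanation is an inference, but you need a donor that lasts in any case.

1. Replace C9 with the E137K single mutant, leaving position 131 as wild-type glutamine. This is the central change. You give up some activity, which you can recover by inducing more cells once the strain grows reliably.

2. Regulate it with both an inducible promoter and a riboswitch, such as tet plus theophylline control. Aim for a quiet uninduced state. This combination works in Chlamydia, although hosts differ for unknown reasons.

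3. Check it in your bacterium by passaging with antibiotic for at least your entire production schedule. Run empty vector, transposon alone and transposase alone in parallel. If the controls stay healthy and the full construct fades, reduce translation or try the weaker Q131R-only or wild-type enzymes. Getting colonies does not prove stability.

4. Try each inducer by itself and then the pair, because adding theophylline does not always raise expression.

5. Grow up the stable strain and sequence it with and without induction. Score unique junctions with the chromosome. Many of your millions of reads may be plasmid, so budget depth by chromosomal reads. A site recurring in only one transformant's cultures suggests a pre-existing clone, whereas recurrence across independent transformants suggests a hotspot.

6. Merge independent inductions until the site count levels off with adequate sequencing.

At that point, you can assess essentiality for genes with enough potential insertion sites. For now, label your unhit genes as undetermined.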